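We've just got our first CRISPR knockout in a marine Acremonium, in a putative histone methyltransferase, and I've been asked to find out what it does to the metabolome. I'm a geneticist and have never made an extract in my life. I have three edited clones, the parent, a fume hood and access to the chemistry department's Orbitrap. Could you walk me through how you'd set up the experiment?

I'd compare all three clones with the parent by untargeted LC-MS of agar plug extracts, which need very little chemistry. Talk to the Orbitrap operator first, and practise on the parent.

Grow four plates per strain on each of two contrasting media, such as yeast extract sucrose agar and the leaner Czapek yeast autolysate agar, with your usual sea salts. Rich media give plenty of compounds but can hide a regulatory mutant's losses, as with LaeA in Aspergillus niger. That may not hold for your fungus, so pilot the parent and one clone on both. Inoculate equally, include uninoculated plates, record colony sizes and harvest at about 14 days. Add an unedited transformant if you have one, and potato dextrose agar if capacity allows.

Put five 6 mm plugs from matching positions into a glass vial. In the hood, add 2 mL of ethyl acetate with 1 percent formic acid, cap and sonicate for 30 minutes. Transfer the liquid, dry under nitrogen, redissolve in 0.5 mL of LC-MS grade methanol, filter through 0.2 micron PTFE and store at minus 20 °C. Extract with methanol instead if polar compounds matter.

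Ask for a C18 column with a 15-minute water and acetonitrile gradient containing 0.1 percent formic acid, in both polarities with data-dependent MS/MS. Randomize the order and inject a pool of all extracts every eight runs.

Process the data in MZmine, remove medium peaks and, for each medium separately, prioritize changes of at least twofold in all three clones that survive false discovery correction. GNPS and SIRIUS will suggest tentative identities. Confirm your best hits in fresh cultures, ideally alongside a complemented strain.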